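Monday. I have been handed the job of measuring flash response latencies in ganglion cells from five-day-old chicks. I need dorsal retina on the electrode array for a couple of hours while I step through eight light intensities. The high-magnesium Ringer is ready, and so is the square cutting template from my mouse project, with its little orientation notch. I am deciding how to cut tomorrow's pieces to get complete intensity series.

My template is the wrong shape for chick. Corners tend to set off spreading depression, even with extra magnesium, and one depolarising wave could wipe out responses everywhere midway through a series. So I will pick a region that never folded, take 2–3 mm or less if I must, and round it completely before transfer. A drawing will replace the notch. Since the support for this is only practical experience, I will repeat a reference flash and watch for a creeping milky front, checking its source for a corner, fold or pinch.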